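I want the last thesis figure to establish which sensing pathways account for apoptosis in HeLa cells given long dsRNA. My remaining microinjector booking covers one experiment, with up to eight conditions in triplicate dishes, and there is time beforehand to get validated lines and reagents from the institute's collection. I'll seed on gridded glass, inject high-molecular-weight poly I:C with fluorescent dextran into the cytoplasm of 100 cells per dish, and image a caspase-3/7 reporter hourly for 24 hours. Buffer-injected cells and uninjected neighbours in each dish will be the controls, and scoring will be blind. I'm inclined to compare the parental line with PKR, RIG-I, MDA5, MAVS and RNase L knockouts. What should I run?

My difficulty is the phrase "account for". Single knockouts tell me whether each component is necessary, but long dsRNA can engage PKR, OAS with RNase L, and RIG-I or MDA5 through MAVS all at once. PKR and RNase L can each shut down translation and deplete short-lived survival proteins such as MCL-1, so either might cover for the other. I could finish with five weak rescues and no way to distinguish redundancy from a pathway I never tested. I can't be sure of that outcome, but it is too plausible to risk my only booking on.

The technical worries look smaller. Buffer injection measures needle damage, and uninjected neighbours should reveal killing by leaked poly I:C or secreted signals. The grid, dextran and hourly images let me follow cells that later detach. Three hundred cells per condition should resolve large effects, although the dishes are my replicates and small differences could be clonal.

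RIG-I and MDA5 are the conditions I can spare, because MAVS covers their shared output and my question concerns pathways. Before filling the freed slots, I should check whether I listed every sensor of this ligand or only those located where I put it. TLR3 also recognises long dsRNA, in endosomes, and can activate caspase 8 through TRIF. Injection fixes where the RNA starts, but doesn't guarantee that it stays there for a day. Surviving neighbours can't settle this, because they lack both the internal dose and the translation arrest that might make a weak death signal lethal. Even complete rescue in a cytosolic triple knockout would leave such a partner undetected. It is only a possibility, but my last booking should test it.

My eight conditions will be the parental line, single knockouts of PKR, RNase L, MAVS, TRIF and TLR3, and the PKR/TRIF and PKR/RNase L doubles, all validated beforehand. The first double tests an endosomal contribution alongside PKR, and the second covers redundant translation shutdown. I'll keep the planned controls and plot cumulative caspase activation by dish, since a final count could conceal delayed death.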